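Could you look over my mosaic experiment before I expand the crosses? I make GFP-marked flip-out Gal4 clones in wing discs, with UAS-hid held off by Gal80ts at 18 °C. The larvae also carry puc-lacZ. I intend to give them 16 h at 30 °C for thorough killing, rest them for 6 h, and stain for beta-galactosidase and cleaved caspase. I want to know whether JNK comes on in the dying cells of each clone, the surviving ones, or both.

Shorten the heat treatment, even though fewer cells will die. puc-lacZ appears hours after caspase activation and is depleted late in apoptosis. Your schedule could therefore label only survivors even if the dying cells had activated JNK too.

1. Start with 6 h at 30 °C followed by 6 h at 18 °C.
2. Those timings rest on limited, qualitative imaging and may differ in clones, so fix batches after 0, 6, 12 and 24 h of recovery. Shift larvae with hid-free clones alongside them to establish the baseline.
3. Pick the schedule that best shows reporter in caspase-positive cells. If caspase is active but lacZ is at baseline, lengthen recovery first. If death is widespread and only survivors stain, cut the pulse further before calling the dying cells JNK-negative.
4. Score GFP, caspase and lacZ separately. GFP persists through recovery, so it will identify clone cells that expressed hid and lived. Those cells may be responding to their own Hid, and their labeling does not establish a signal from dying neighbors.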